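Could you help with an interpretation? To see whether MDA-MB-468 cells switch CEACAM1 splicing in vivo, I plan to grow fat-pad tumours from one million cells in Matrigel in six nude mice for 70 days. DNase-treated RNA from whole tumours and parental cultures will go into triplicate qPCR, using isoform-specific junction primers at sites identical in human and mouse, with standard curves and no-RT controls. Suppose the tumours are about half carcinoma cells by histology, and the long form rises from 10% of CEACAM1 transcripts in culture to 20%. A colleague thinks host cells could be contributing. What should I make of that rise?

You can't attribute that rise to a splicing switch, because host RNA could explain all of it. Your primers amplify both species, and roughly half the tumour is mouse tissue, including endothelium and leukocytes that can express mainly long-form Ceacam1. Nude mice retain myeloid, B and NK cells.

As a rough illustration, if mouse transcripts were 70% long form, they would need to supply only a sixth of total CEACAM1 message to lift 10% to 20% with no change in the carcinoma. Standard curves and no-RT controls wouldn't reveal this.

Run the same RNA with human-specific isoform primers, checking that mouse-only tissue gives no signal. A rise that persists belongs to the human cells.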